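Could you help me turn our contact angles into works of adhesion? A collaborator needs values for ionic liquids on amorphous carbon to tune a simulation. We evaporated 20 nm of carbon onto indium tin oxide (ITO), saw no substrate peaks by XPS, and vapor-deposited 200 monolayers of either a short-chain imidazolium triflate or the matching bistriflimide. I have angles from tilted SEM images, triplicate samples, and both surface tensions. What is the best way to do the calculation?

Most people would put the angles straight into W = γ(1 + cos θ), with γ the surface tension. That describes carbon only if carbon remains under the droplets. These liquids can dislodge a coating like yours by roughly 100 monolayers for the triflate and 200 for the bistriflimide. Your XPS came too early to reveal that, and triplicates would share the error. Adhesion would probably come out low, by an unknown amount.

Start by reimaging the spaces between droplets at 20,000–100,000×, looking for ITO grains, shrunken carbon, and tiny droplets beside big ones. Confirm suspicious spots through AFM steps of about 20 nm.

Those dose limits are approximate, so locate yours with 25, 50, 100, 150, and 200 monolayers, including separate bare ITO and undosed references. Measure both liquids at one dose below any damage, avoiding coating edges. Calculate W from those angles, telling your collaborator about roughness and any sign of a wetting layer.

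If all your present samples are damaged, send no adhesion values until you have repeated the deposition at lower doses.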